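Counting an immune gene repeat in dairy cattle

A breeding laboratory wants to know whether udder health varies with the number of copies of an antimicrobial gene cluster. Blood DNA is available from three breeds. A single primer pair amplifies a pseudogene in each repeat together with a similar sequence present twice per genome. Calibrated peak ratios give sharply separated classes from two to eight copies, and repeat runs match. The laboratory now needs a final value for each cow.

Sharp classes establish precision only. In a paralog ratio test, a primer-site variant can prevent one copy from amplifying, moving the cow exactly one class down in every run. Pseudogenes are particularly prone to carrying uncatalogued variants. The first step below matters most.

1. Measure several sites in the repeat, preferably in functional genes. Use multiplex ligation-dependent probe amplification, or about three ratio tests with non-overlapping primer sites and different reference loci. Include cows with excellent clustering scores.

2. Subtract one assay's call from another's for each cow, keeping the sign. A subset consistently one lower in one assay suggests dropout and needs investigating before any averaging. Losing one of the two reference copies would, in principle, double the ratio instead.

3. Amplify discordant DNA with primers outside the original sites, then clone and sequence it to separate the copies. With N true copies, expect the variant in about one of every N target clones, so sequence many more clones for high counts. Check that variant clones fail under assay conditions while normal clones amplify.

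4. Calculate q as missed copies divided by total copies. If variants are randomly distributed, the chance of undercounting a cow is 1 − (1 − q)^N. A q of 0.02 would give about 8% at four copies and 15% at eight. The real value depends on the primers and breed and must be measured.

5. Enter unconfirmed integers under "Copies detected by single-locus assay", noting that primer-site variants can cause undercounting, usually by one. A three means "3 detected, 4 not excluded". Never raise a call without evidence.

6. Compare the distribution with multi-marker results from similar cattle, if available. Inspect rejected calls too, since they may concentrate at high counts and pull the distribution down further.

When independent markers agree, the count can be reported with confidence.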